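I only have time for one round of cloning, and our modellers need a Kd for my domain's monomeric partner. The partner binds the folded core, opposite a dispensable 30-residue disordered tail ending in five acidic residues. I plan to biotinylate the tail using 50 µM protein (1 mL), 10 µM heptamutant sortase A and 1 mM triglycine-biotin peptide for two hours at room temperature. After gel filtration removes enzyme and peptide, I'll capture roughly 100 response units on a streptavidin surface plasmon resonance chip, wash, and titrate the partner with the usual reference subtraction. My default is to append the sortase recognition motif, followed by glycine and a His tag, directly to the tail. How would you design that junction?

Sortase labelling works when the enzyme can reach an LPXTG motif in a flexible, exposed segment. The customary glycine-serine spacer provides that access when a protein's folded structure runs up to its terminus. Here, 30 disordered residues already separate the motif from the core, so a spacer would duplicate what the tail supplies. The extra glycine and His tag also keep the motif away from the free carboxyl terminus, as efficient cleavage requires.

The five acidic residues deserve a closer look. They might conceivably interact with calcium, which wild-type sortase needs, but the heptamutant is calcium independent. They also lie outside the recognised sequence, so a change in rate is more plausible than a block. Would slower labelling matter? The reaction contains 50 nmol of protein, and even 1% conversion would give micrograms of product, whereas 100 response units corresponds to about 0.1 ng per square millimetre. That leaves ample margin for inefficient capture.

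Reversal and hydrolysis could also reduce yield, but the twentyfold excess of triglycine peptide favours the intended product. Unreacted or hydrolysed protein has no biotin and will wash off the chip, as would any cyclised material. Free biotin peptide could compete for streptavidin, but gel filtration removes it. Incomplete labelling therefore does not bias the Kd, which is fitted from the concentration of the injected partner and does not require the labelled fraction to be known.

The remaining question is whether the junction could distort binding. The partner binds the opposite face of the core, and the long, dispensable tail should hold that face clear of the attachment point. The acidic residues belong to the existing protein, and a spacer would not remove their charge. A monomeric partner gives no avidity, while the low capture level limits mass transport effects and rebinding.

None of these concerns justifies adding sequence in the one available cloning round. I would append LPETGGHHHHHH directly after the last acidic residue, follow it with a stop codon, and proceed with the labelling and titration as planned.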